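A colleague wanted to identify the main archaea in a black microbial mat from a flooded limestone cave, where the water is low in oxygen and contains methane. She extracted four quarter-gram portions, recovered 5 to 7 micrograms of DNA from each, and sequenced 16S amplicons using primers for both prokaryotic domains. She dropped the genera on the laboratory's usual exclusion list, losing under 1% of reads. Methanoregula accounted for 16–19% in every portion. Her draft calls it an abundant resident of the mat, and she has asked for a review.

Most people would first check that the organism is plentiful across replicates and suits the habitat, and then accept it as a resident. For this mat, that reasoning is sound.

It breaks down with sparse material, such as cave drip water or the interior of limestone, where DNA introduced during processing can rival the sample's own. That background can include methanogens, which exclusion lists tend to omit because their source surveys targeted bacteria. A convincing ecological story then counts for little until blanks have been sequenced with primers that amplify archaea.

The deciding detail in her account is the yield. Each small portion gave several micrograms of DNA, so this is a high-biomass sample despite its underground origin. Trace background is no credible explanation for roughly a sixth of every library. Her filter also removed too few reads to inflate that share appreciably.

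I recommend keeping the sentence. She should give the range across portions, describe her primers and routine quality checks, and carry on with the manuscript.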